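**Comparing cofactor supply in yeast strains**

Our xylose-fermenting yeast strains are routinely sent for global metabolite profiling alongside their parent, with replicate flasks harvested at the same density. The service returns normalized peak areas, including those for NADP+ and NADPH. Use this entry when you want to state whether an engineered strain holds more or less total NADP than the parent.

1. Treat the profile's direction as provisional, because strain-dependent cofactor losses can invert it even with matched flasks.
2. Inspect precursors and products of NADP-dependent reactions, since contradictions flag trouble.
3. Regrow five cultures per strain, because old extracts cannot regain lost material.
4. Filter rapidly, extract in cold acidic solvent and neutralize after three minutes. Acid halts enzymes but gradually destroys NADPH.
5. Run same-day targeted LC-MS with fresh standards, spiking spare samples to confirm similar recovery across strains.
6. Report these summed amounts per unit protein, since their recovery has been verified.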